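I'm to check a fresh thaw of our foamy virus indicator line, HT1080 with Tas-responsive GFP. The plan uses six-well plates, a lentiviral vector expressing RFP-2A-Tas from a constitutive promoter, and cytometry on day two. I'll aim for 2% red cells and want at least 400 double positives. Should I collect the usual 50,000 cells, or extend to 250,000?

Green is a step removed from delivery, and indirect signals lose positives whenever the intervening step can fail. Hunger neurons, I recall, can respond to Gs signalling without detectably raising the activation marker c-fos.

With foamy virus carrying constitutive RFP, Tas must start separately from its weak internal promoter, and only about 10% of red cells go green. That would justify the longer run. Linking RFP to viral Tas would just hide the inactive cells.

My vector, though, makes both proteins from one constitutive transcript. Red cells are already supplied with Tas, so most should turn green if the thaw is sound. I'll collect 50,000, expecting about 1,000 red cells and comfortably over 400 double positives.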